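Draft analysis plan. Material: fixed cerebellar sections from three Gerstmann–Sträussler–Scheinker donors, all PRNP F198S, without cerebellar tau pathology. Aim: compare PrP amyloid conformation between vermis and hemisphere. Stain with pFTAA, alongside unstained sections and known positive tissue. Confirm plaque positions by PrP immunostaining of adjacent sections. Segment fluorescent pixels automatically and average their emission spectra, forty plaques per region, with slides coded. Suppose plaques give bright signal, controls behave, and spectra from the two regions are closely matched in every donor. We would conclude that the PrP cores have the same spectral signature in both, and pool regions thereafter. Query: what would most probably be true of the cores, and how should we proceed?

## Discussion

The claim concerns cores, while the measurement concerns whichever pixels fluoresce, so I need to decide whether those are the same thing. pFTAA also binds tau aggregates, which matters in F198S disease, but these cerebella lack them. Unstained sections address lipofuscin, coding limits observer bias, and comparing regions within donors removes much of the variation from fixation.

Averaging bright pixels works when the dye labels the structure of interest throughout. Much of the confidence in pFTAA comes from amyloid beta deposits and prion aggregates in mice. F198S plaques are large, often multicentric deposits, with compact cores built from a short PrP fragment and looser PrP around them. Being amyloid doesn't guarantee that such a core binds this probe. pFTAA is anionic and needs accessible, suitably charged sites along the fibril, which a different fold, tight packing or fixation could deny it.

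If the surrounding material stains and the core stays dim, the plaque still looks bright. Segmentation then discards the core and returns a reproducible spectrum of its periphery. Would the controls catch that? Positive tissue shows only that the staining works on that tissue. Adjacent immunostaining confirms that a plaque is present, but cannot assign the fluorescent pixels to a compartment. Even the close regional agreement is what I would expect from similar peripheral material, whatever lies inside.

My best guess, held with only moderate confidence, is that the cores are weakly labelled or unlabelled and the matching spectra come mainly from around them. Their conformation would then be unmeasured, with no evidence of either sameness or difference.

I would postpone pooling. After recording spectra, I would locate cores independently in the same sections, using Congo red birefringence, and reanalyse core and rim separately without a brightness threshold. If the cores have their own signal and it matches, pooling is reasonable for that readout. If they are dark, the comparison needs another probe.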